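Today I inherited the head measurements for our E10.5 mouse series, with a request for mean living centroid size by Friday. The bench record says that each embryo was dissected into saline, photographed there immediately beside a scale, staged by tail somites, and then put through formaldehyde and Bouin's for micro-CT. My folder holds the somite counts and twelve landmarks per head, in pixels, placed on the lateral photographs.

Seeing Bouin's makes me pause. Heads measured after that treatment can be about a quarter smaller in linear size, well beyond the customary 10–20% allowance. With landmarks from the scans, I would start by dividing centroid size by 0.735. Even with a gentler formaldehyde–glutaraldehyde mixture, I would worry about shape changing during a scan in air.

But my landmarks come from pictures taken straight after dissection. No fixative had touched the tissue, and nothing done afterward can alter a photograph. Dividing by 0.735 would inflate a sound answer by about 36%. The ordinary calculation is right, so this is my plan.

1. I will match each photograph to its somite count and confirm that the heads lie in a consistent lateral position, since tilt changes projected distances.
2. I will convert pixels to millimetres using the photographed scale.
3. For each head, I will average the x coordinates and the y coordinates to locate the centroid.
4. I will square each landmark's distance from that point, add the twelve values and take the square root.
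5. I will landmark about ten images again on another day to see how repeatable my placement is.
6. I will report the mean, standard deviation and somite range with no shrinkage adjustment. The methods will describe these as two-dimensional measurements of freshly dissected embryos, standing in for their state in the uterus.

Anyone who later wants living sizes from the scans will need a correction. Labs disagree about how much Bouin's shrinks tissue, so I will leave a note to check the factor by rephotographing these embryos submerged in their original pose and dividing the processed mean by my fresh mean. Friday's numbers can go out as measured.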